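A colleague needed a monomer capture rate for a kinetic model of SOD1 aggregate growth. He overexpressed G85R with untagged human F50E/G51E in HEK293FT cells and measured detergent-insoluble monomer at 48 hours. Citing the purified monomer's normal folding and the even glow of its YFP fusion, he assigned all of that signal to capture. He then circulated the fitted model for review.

The fitted rate is unsupported. Without any G85R, this monomer becomes approximately as insoluble as A4V in that time, and neither purified folding nor even fluorescence predicts its behavior in detergent.

He should repeat the protocol with monomer, wild type and A4V each expressed singly at comparable levels, then divide insoluble by soluble signal. If the monomer lies well above wild type, he should withdraw the pellet-derived rate. Deducting a constant would not repair it, because co-expression changes how much of each protein becomes insoluble.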